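When does repeating a measurement merely repeat a bias?

Consider counting integrated copies of an HIV reporter in T cells after a week of division. Cells expressing viral genes are probably outgrown by then, so every replicate understates the original integration, and a drug that also silences the virus looks less inhibitory than it is.

Or consider picking large yeast colonies after editing with a CRISPR plasmid that repeats its promoter. These colonies probably flourish because recombination has removed burdensome editing machinery, so each pick favours failure. In both cases, growth has sorted the material before sampling begins.

**Exercise.**

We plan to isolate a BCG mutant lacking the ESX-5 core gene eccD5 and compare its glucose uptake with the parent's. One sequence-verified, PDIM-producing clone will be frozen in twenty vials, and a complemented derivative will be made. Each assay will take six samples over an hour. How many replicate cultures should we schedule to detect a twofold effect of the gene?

**Solution.** All the replicates descend from one survivor of a normally fatal alteration. Whatever let a founder survive is inherited, and cannot average out. Our clone corresponds to the large colony, and its vials to the late harvests.

In related mycobacteria, outer membrane leaks permit life without ESX-5, sometimes with the lipid PDIM intact. BCG also needs ESX-5, so suspect the same, although this is an extrapolation. Extra glucose entry could conceal an uptake defect however many cultures we ran.

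Before fixing that number, measure the barrier in parent, mutant and complemented strain, using at least three lawns each. Start with 200 µg ampicillin and 25 µg clavulanic acid per disc, checking that this M. marinum dose distinguishes parental BCG from a known leaky control. Hypersensitivity that remains despite restored PE_PGRS secretion points to a secondary defect. In that event, base replication on pilot scatter between mutant and complemented strain, and confine conclusions to their shared background.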